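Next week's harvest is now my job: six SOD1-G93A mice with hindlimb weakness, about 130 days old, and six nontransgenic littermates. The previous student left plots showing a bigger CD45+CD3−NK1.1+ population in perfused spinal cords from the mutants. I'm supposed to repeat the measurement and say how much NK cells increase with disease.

Repeating that gate won't tell me whether they increase. Microglia and CD45-high macrophages in these cords can display NK1.1, and microglial Klrb1c induction suggests they really make it, so extra blocking won't help.

I'll add CX3CR1, F4/80, NKp46 and CD49b, separate the CX3CR1+ or F4/80+ myeloid populations first, and read their NK1.1 against their own backgrounds. Only nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells go into my NK total.

Published findings are inconsistent, so I'll backgate the student's population onto CD45 versus CX3CR1 in my new samples and see where it falls.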